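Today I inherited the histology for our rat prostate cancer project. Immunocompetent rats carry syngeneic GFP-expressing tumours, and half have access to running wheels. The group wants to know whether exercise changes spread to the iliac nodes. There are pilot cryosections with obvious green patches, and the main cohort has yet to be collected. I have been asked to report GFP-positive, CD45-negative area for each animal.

A foreign reporter can accumulate in a node without any tumour cell arriving. Follicular dendritic cells retain it, apparently bound to antibody, and they are CD45-negative, so the requested measurement would include them and could hide an exercise effect. The evidence is from tdTomato in one mouse model, so I must check whether it applies to GFP in rats.

I will stain the pilot sections for CD21/35 and IgD, or validated rat equivalents, to show these networks and their follicles. Green mesh that follows a network gets measured separately and left out of the score. Adjacent CD169 and LYVE-1 stains will help me reject specks in sinus macrophages.

The main cohort should be collected at matched primary size, in case running alters growth. On coded slides from at least three separated levels, I will accept only intact, nucleated, GFP-filled cells lacking those markers, using z-stacks near follicles. Each rat gets a call against a preset cutoff and a burden of 100 × summed confirmed tumour area / summed node area.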